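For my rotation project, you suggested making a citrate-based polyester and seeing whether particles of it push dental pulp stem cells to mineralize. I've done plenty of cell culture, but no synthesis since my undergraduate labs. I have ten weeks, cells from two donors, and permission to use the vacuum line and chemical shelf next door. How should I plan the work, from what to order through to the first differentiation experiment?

I'd start with poly(octanediol citrate), which needs no catalyst and is forgiving to make.

1. In week one, order citric acid, 1,8-octanediol, PVA, ascorbate-2-phosphate, β-glycerophosphate, dexamethasone, Alizarin Red and alkaline phosphatase reagents. Expand both donors and get trained on the vacuum line.
2. In week two, melt equimolar monomers (5 g acid, 3.8 g diol) under nitrogen at 160°C, then stir at 140°C for about an hour, stopping while it still flows. Dissolve in ethanol, precipitate in water and freeze-dry.
3. In weeks three and four, cure at 80°C for three days, then under vacuum at 120°C for one. Cryomill and sieve. Without a mill, try nanoprecipitating uncured prepolymer into aqueous PVA, although those particles degrade faster.
4. In week five, disinfect cured particles with 70% ethanol and wash until the pH stays neutral, since leached acid kills cells. Check size, then viability at 10 to 500 µg/mL.
5. In week six, start both donors at two tolerated doses in growth and osteogenic medium (50 µg/mL ascorbate-2-phosphate, 10 mM β-glycerophosphate, 10 nM dexamethasone). Include untreated and soluble citrate controls, all in triplicate.
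6. Read alkaline phosphatase at day 7 and Alizarin Red at day 21, leaving a week spare.

Run cell-free particle wells too, because the polymer can bind calcium and mimic mineralization.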